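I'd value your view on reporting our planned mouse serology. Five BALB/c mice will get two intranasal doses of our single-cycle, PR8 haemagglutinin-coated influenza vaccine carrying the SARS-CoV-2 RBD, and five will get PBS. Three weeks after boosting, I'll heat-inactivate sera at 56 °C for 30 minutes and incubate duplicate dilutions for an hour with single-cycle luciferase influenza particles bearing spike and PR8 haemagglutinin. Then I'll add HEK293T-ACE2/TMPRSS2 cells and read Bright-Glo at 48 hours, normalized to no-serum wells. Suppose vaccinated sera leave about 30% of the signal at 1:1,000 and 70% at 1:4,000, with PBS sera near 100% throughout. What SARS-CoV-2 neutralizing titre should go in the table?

Interpolating on log dilution puts 50% inhibition at about 1:2,000, which looks like your titre. But the reporter particles carry PR8 haemagglutinin, and so does the vaccine. Two doses should raise strong anti-haemagglutinin antibodies, and haemagglutinin can mediate entry into these cells through sialic acid. Those antibodies could plausibly produce the whole curve without any RBD response. Heat inactivation leaves them intact, and PBS sera can't control for them.

So I wouldn't enter a SARS-CoV-2 titre from this assay. Report 1:2,000 only as inhibition of the dual-glycoprotein particles, and measure the titre with a spike-only lentiviral or VSV pseudotype, ideally including sera from mice given the vector without RBD.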